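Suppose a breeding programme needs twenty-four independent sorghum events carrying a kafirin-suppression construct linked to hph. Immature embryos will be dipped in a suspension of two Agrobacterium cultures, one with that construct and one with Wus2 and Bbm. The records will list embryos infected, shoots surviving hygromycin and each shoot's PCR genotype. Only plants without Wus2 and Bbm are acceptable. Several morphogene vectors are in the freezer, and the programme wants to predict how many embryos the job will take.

Infection leaves four kinds of cell: those with neither T-DNA, morphogenes only, both, or the trait only. Selection removes most of the first two kinds, and PCR screening removes escapes and the third. Every useful event therefore starts in a cell without integrated Wus2.

Let T be the number of stable trait-only cells per embryo, S the fraction sufficiently stimulated by neighbouring cells' WUS, and R the fraction of those that become plants. From N embryos, the expected number of events is N × T × S × R.

Mixing nine parts trait culture with one part morphogene culture favours T. However, S depends on how much WUS the neighbours make. With weak Axig1:Wus2, which is adequate within its own cell, S may approach zero, and no practical N compensates. So first choose strong PLTP:Wus2 alongside PLTP:Bbm. The promoter explanation rests on limited evidence, which a side-by-side pilot can check.

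With that vector, provisionally set T × S × R to 0.10. Doubling for safety gives N = 2 × 24 / 0.10 = 480. Update the rate from early batches, counting distinct T-DNA junctions rather than shoots.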